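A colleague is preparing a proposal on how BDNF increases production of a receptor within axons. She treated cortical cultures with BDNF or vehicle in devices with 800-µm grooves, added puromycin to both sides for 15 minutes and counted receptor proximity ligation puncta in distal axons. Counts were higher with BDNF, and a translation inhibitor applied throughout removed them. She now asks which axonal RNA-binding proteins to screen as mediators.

The screen assumes that the extra receptor was made in axons, which these images leave open. BDNF could instead have increased somatic synthesis or export. A quarter-hour of puromycin on cell bodies alone can produce axonal signal across grooves of about this length, and her inhibitor would have erased that too. For now, she can report more newly synthesised receptor in axons, of unresolved origin.

Before choosing candidates, she should repeat both treatments with puromycin restricted to the axonal side and confirm that the cell bodies remain virtually free of puncta. Each treatment also needs sister devices labelled only on the somatic side, and background devices whose axons receive inhibitor ahead of puromycin. The labelled side should always hold less fluid, with equal pulses and prompt fixation.

Calling the respective axonal densities A, S and B, she should compare A − B between BDNF and vehicle across independent cultures. An increase would justify the screen, whereas a rise only in S would direct attention to the cell body. Crossover has been shown for only one membrane protein, so her own S measurement must decide how much it matters here.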